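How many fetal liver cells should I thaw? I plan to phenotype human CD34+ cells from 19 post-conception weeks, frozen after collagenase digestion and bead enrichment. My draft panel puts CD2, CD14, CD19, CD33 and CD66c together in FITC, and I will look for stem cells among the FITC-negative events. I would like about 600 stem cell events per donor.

A number based on that FITC-negative gate could badly misjudge how many stem cells your vials contain. CD33 and CD66c are each broadly expressed on fetal liver CD34+ cells at this age, so you would throw away much of the population before examining it. Stem cells may be among the losses, although the markers could lie mainly on progenitors.

Take both out of FITC, and avoid depletion kits containing them. Should you need either for exclusion, measure the cost first.

1. Fc-block an aliquot. Stain with titrated CD33 and CD66c in two separate colors, plus a viability dye, CD34, CD38, CD45RA, CD90 and CD49f. Add CD201 and GPI-80 if you have room.
2. Place thresholds using fluorescence-minus-one controls made from fetal cells. Don't assume the big peak is negative. Adult blood mononuclear cells can show mature subsets, but they contain few granulocytes, the main CD66c-positive cells in blood.
3. Gate live singlets that are CD34+CD38−CD45RA−CD90+CD49f+, and plot CD33 against CD66c for each donor. Where staining is continuous, report intensity along with percentage. Note your clones, which may affect the positive fraction.
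4. Work out the share of that gate each marker would remove. Count the joint loss directly, because the two may be correlated. Even a negligible loss needs confirming in another donor, followed by a recovery check on a small trial depletion.

With either panel, plan around the smallest gate you need:

Starting cells = desired events ÷ (gate frequency among CD34+ cells × viability × CD34 purity × recovery).

Supposing a frequency of 1%, viability of 80%, purity of 75% and recovery of 50%, your 600 events would require 200,000 cells. A double-negative subset could require far more.

Substitute your own values, and thaw for a stem cell gate that retains CD33-positive and CD66c-positive cells.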